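A process can look independent of a protein simply because our block leaves a little of that protein working. Take ORAI channels, which admit calcium into cells. Pore mutants can abolish measurable entry while calcium oscillations continue, probably fed by an influx too faint to detect. Delete all three channel types, and the oscillations die away. The block was never a true zero.

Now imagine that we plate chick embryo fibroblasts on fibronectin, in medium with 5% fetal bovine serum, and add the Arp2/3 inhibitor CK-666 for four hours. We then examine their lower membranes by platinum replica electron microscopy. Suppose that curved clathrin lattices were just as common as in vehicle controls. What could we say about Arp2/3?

Notice that we have again let a block stand for an absence. Read the drug for the pore mutant, and curvature for the oscillations. Leftover actin branching might sustain curvature, and we would dismiss Arp2/3 unfairly.

In adherent mammalian cells, abundant branched actin survives CK-666 in 2–10% serum, possibly because serum disables the drug or stimulates the complex. For chick cells that is only a suspicion, so let us check. If they tolerate it, give them about 18 hours in 0.1% serum, then four hours of 200 µM drug in 0.1%. Run the original condition alongside, each with its own vehicle control, since starvation can itself flatten lattices. Now count lattices touching branched actin in the micrographs. If serum is the trouble, that fraction should fall much further with the drug in low serum. Interpret unchanged curvature only where most treated lattices have lost their branches.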